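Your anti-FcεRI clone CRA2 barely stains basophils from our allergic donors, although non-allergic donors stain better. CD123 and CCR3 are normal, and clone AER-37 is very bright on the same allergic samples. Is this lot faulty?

The lot is probably fine, as this is the pattern expected from IgE blocking the epitope. CRA2 recognizes the IgE-binding region of the FcεRI alpha chain, so it mainly detects unoccupied receptors. AER-37, also called CRA1, binds elsewhere and stains the receptor whether or not IgE is bound.

Allergic donors tend to have more IgE, which both occupies the receptor and increases its surface expression. That gives weak CRA2 and very bright AER-37 on the same cells. Normal CD123 and CCR3 argue against a gating problem, and the better staining in non-allergic donors shows that the antibody binds.

To confirm this, strip the IgE from one allergic sample:

- Split washed cells into two aliquots, keeping one in buffer as the untreated control.
- Resuspend the other in ice-cold lactic acid buffer (10 mM lactic acid, 130 mM NaCl, 5 mM KCl, pH 3.9) for about 3 to 5 minutes. Neutralize promptly and wash twice, since longer exposure damages the cells.
- Stain separate tubes from each aliquot with CRA2, AER-37 and anti-IgE, including your gating markers and a viability dye.

CRA2 should rise and anti-IgE should fall, with little change in AER-37. Stripping is often incomplete, so don't expect the two clones to match. If anti-IgE hasn't fallen, check the buffer pH before judging the antibody.

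If IgE falls substantially but CRA2 stays flat, titrate it on stripped cells or an FcεRI-expressing line grown without IgE, alongside another lot if available. Poor staining there would justify a replacement request, with the lot number and plots attached.

For your study, use AER-37 for total receptor, CRA2 for free receptor and anti-IgE for bound IgE. Record each donor's total serum IgE and any omalizumab treatment, which lowers both occupancy and receptor levels. If you also measure activation, use a separate, unstripped aliquot, because these antibodies can crosslink the receptor and trigger basophils.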